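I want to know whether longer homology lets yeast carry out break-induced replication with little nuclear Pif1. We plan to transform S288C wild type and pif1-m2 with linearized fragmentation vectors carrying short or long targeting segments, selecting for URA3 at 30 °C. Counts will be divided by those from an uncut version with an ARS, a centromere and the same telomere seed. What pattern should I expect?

Before predicting a pattern, look at your divisor. You are trusting it to ignore the very difference you have put between the samples. If a reference drops under the test condition, the ratio climbs even when the quantity of interest stays put.

People blotting for the kinase GSK3β meet this with the inhibitor CHIR99021, which can, for unknown reasons, reduce the total amount of that protein. The phosphorylated share then rises without any extra phosphorylated protein.

Your divisor is the circle, and your test condition is a mutation in a helicase that acts on telomeric DNA. If the circle yields poorly in the mutant, both homology lengths will look too efficient there, and you might credit the longer one with restoring wild-type repair. If it yields nothing, you will have no ratios.

Be ready for that last outcome. An ARS-containing circle with a telomere seed can give no pif1-m2 transformants despite needing no repair, probably because the repeats hinder its establishment or maintenance. Switch to a URA3 CEN/ARS plasmid without telomeric sequence. Give portions of each competent preparation 100 ng of this plasmid or of a linear vector, and correct counts for the fraction plated. Measure wild type this way too, over at least three independent experiments, because changing the control shifts the efficiencies.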